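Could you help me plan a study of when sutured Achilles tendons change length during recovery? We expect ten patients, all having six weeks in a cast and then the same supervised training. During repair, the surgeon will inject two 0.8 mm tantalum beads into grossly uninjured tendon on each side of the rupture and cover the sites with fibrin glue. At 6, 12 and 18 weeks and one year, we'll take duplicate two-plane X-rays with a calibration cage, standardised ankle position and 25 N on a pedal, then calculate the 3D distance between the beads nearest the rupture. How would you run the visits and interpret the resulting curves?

What I'm measuring is the distance between two pieces of metal, so I first ask what could change it if the tendon stayed the same length. Bead migration could, and duplicate films wouldn't reveal it. However, it would take millimetres of fairly consistent drift to imitate meaningful elongation. These inert beads sit in dense, uninjured tendon, with sealed tracks and six weeks to become encapsulated before imaging. I'd expect an occasional loose bead at most. The second bead on each side also provides a check, since independent drift would usually alter that pair's spacing.

Could loading give the same signal? Early callus stretches more readily, so stiffening could resemble shortening. At only 25 N with a fixed ankle angle, I'd expect little effect, provided the calf is relaxed. Without real length change, I should therefore see nearly flat curves, with scatter probably below a millimetre.

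I'd run the study as planned, imaging before exercise, after a consistent rest, with the same knee angle, ankle angle, pedal contact and loading time. I'd reposition between duplicates to estimate repeatability, and flag same-side spacing changes beyond that limit. Then I'd plot each patient's change from six weeks, reading a rise beyond measurement error as elongation of the repaired segment, a plateau as stabilisation and a fall as shortening. Lengthening seems likeliest at 6–18 weeks as loading increases, with little change or slight shortening afterwards. The curves won't show elongation inside the cast, which would require an additional early postoperative image.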